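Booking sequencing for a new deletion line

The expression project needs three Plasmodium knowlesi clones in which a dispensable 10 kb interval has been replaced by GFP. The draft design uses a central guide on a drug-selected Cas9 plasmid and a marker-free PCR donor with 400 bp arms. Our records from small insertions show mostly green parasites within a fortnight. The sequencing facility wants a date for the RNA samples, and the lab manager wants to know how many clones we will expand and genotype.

Change to arms of at least 800 bp, budget for twelve clones, and keep the booking provisional until the recovered culture has been counted. Records from small insertions give too hopeful a forecast because their arms sit beside the cut.

1. Keep the single guide, provided neither arm is more than 5 kb from it. Editing remains common among survivors at this range, probably because the parasite lacks canonical end joining and seldom survives a cut without the donor.
2. Put the redesign effort into the arms. At this distance, plan on about half the parasites being edited with 800 bp, but only around a quarter of that share with 400 bp. This choice largely determines the workload.
3. Add one arm at a time to the cassette with nested primers. Build a plasmid donor if the total exceeds about 6 kb, because PCR assembly yield drops with length.
4. Reserve two to three weeks to reach 1% parasitaemia, since distant arms slow recovery. Add our usual cloning, genotyping and expansion times to obtain the provisional date.
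5. Count the green fraction, p, after recovery. Earlier fluorescence includes unintegrated donor, and neither a junction band nor recovery speed measures p.
6. Set the clone budget from p. A 95% chance of one positive requires ln(0.05)/ln(1 − p) clones. For three positives, choose enough that the binomial probabilities of zero, one and two total no more than 0.05. That means eleven at one half, but about forty-five at one seventh.
7. Confirm both junctions and loss of the interval before preparing RNA. Residual wild-type parasites would contribute transcripts from the supposedly deleted region.

These planning fractions are thinly supported, so revise the booking after step 5. If the deletion slows growth, expect fewer positives and clone sooner.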